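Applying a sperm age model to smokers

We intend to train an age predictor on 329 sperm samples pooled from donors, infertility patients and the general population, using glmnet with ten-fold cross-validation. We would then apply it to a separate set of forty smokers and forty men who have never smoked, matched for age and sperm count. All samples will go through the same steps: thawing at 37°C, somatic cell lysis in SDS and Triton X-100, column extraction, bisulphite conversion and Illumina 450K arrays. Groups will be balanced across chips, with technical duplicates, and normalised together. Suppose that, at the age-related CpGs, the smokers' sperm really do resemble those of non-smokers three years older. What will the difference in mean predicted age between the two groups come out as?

If this study returned a misleading difference despite balanced chips and concordant duplicates, the cause would have to be something that duplicates share and chip balancing cannot remove.

One candidate is somatic DNA. Leukocytes differ greatly from sperm in methylation, smokers can have more of them in semen, and duplicates would reproduce the contamination faithfully. However, SDS and Triton X-100 lyse somatic cells while the disulphide-linked sperm nuclei survive, and both groups are treated alike and matched for sperm count. Distorting the comparison by a year or more would probably require a somatic fraction of several per cent to survive preferentially in one group. That is unlikely after lysis and washing, and it can be checked on the same arrays at loci such as DLK1, which is nearly unmethylated in sperm.

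The other candidate is the scale of the predictor. Penalised regression pulls predictions towards the training mean, so a year of real ageing produces somewhat less than a year of predicted ageing. A constant offset cancels between groups, but this compression does not. The expected difference is three years multiplied by the slope of predicted against actual age. Erasing most of the effect would require a weak model, whereas sperm methylation carries a strong age signal and 329 samples should capture it well, given a reasonable spread of ages. A slope of roughly 0.8 to 0.9 is plausible, and the held-out predictions will supply the actual value.

The smokers should therefore come out older by slightly under three years, with roughly 2.5 years as the best estimate. Assuming individual prediction scatter of two to three years, forty men per group gives a standard error of roughly 0.5 to 0.7 years. The effect should be detectable, and the mild compression would leave the conclusion intact.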